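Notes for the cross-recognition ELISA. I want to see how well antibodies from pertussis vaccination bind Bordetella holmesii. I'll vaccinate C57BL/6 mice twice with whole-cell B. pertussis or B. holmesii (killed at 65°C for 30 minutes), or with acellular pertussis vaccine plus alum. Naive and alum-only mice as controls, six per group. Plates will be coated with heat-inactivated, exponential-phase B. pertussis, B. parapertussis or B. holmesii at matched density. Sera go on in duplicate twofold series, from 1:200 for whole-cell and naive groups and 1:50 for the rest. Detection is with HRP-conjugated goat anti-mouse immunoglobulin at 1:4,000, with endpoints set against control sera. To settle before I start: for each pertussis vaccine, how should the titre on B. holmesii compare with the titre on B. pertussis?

The comparison depends mostly on which antigens the species share. B. holmesii lacks pertussis toxin and close counterparts of pertactin and the vaccine fimbriae, and its filamentous haemagglutinin-like protein is divergent. Its surface polysaccharides also differ. It does share conserved housekeeping and envelope proteins, which only the whole-cell vaccine presents.

Could heating the coating bacteria selectively erase that shared binding? To create a tenfold gap, it would have to remove roughly 90% of the shared reactivity while sparing the species-specific reactivity. That is unlikely with mild inactivation. Polyclonal sera recognise many epitopes, including linear ones, and your whole-cell sera are raised against heated bacteria anyway. Heat-stable lipooligosaccharide could favour the homologous signal somewhat, but I would expect heating to shift the ratio by perhaps a dilution step, without changing the conclusion. Your B. holmesii antiserum will confirm that those wells carry recognisable antigen.

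The other concern is assay range. Homologous whole-cell titres could be roughly 10,000 to 100,000 or more, while eight wells from 1:200 reach only 1:25,600. Early wells may saturate on both species, so use about twelve dilutions to reach the endpoints. The different starting dilutions do not bias those endpoints, provided that you compare against control sera at the same dilution on the same coating. Acellular sera may give only a modest titre even on B. pertussis, because toxin is largely secreted, but cell-associated adhesins should give a clear signal from a virulent-phase culture.

You should expect lower titres on B. holmesii with both vaccines. Whole-cell pertussis sera should bind it measurably, at a rough guess severalfold to tenfold or more below their B. pertussis titre. Acellular sera should bind B. pertussis clearly but sit at or near the alum-only background on B. holmesii. Go ahead as planned, reporting undetectable titres as below the starting dilution.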